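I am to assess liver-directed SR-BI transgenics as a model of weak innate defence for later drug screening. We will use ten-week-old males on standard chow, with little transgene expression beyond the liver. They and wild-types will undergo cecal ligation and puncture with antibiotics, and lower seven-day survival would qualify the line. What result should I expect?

This model reroutes a nutrient and then scores the whole animal. Whichever tissue is left short can decide the outcome, however far it lies from the engineered one.

I expect lower survival, then, but partly for the wrong reason. These mice can have almost no adrenal lipid at rest, probably because the liver captures their HDL cholesterol, and their septic corticosterone response is blunted. We could end up screening immune drugs against adrenal insufficiency.

Low adrenal transgene expression is no protection, so qualification must include cortical lipid staining, septic corticosterone, and steroid and vehicle arms for both genotypes. I will give 1.6 mg/kg 6α-methylprednisolone with 40 µg/kg fludrocortisone acetate subcutaneously as surgery ends, followed by four daily half doses. My test of rescue will be improvement over the same genotype on vehicle, since harm to wild-types could also bring the curves together.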